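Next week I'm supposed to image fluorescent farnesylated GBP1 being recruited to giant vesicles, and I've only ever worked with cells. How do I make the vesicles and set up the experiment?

I would use PVA-assisted swelling, which tolerates physiological salt and needs no special equipment.

1. Spread 5% polyvinyl alcohol thinly on a coverslip and dry at 50 °C for 30 minutes.

2. Spread on 10 to 20 µL of brain polar lipids (1 mg/mL in chloroform) containing 0.1% spectrally distinct fluorescent lipid. Dry under vacuum for an hour.

3. Prepare imaging buffer containing 20 mM HEPES pH 7.5, 150 mM NaCl and 5 mM MgCl2. Swell the film for 45 minutes in 300 µL of buffer plus 100 mM sucrose.

4. Block a glass-bottomed chamber with 1 mg/mL BSA and rinse, since bare glass bursts vesicles.

5. Using a cut tip, transfer 20 µL of vesicles into 200 µL of buffer, osmotically matched with glucose. Let them sink for 15 minutes.

6. Gently add 1 to 5 µM freshly spun GBP1, about 10 to 20% labelled. Start confocal imaging at the vesicle equator every 10 seconds, then add 1 to 2 mM GTP.

Look for a bright rim, which may fade as GTP runs out. For stable binding, use 250 µM GDP, 300 µM AlCl3 and 10 mM NaF. Include nucleotide-free and protein-free controls, the latter to check bleed-through.

Practise making vesicles this week, but prepare fresh ones on the day.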